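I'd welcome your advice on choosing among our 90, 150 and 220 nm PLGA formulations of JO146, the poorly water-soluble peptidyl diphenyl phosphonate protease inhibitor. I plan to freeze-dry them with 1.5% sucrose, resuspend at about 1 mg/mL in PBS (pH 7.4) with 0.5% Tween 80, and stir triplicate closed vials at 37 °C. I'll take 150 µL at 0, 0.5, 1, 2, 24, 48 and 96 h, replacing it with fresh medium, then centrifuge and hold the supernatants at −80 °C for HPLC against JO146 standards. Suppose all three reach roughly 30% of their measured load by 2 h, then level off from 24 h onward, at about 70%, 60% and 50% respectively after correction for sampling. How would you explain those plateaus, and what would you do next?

Sample-and-separate release testing was developed for stable drugs in carriers that are easy to remove, with enough medium to dissolve everything released. I want to check each assumption here.

Stability comes first, because diphenyl phosphonates can hydrolyse in warm buffer. But in a closed vial, appreciable breakdown should make the curve fall once release slows. Holding 70% steady from 24 to 96 h with even a four-day half-life would require roughly another 36% of the load, more than remains. Slower loss could hide behind continued release, but three flat curves argue against breakdown being the main explanation. Shielding within Tween micelles may also help.

Next I consider separation, since 90 nm particles pellet less readily than microspheres, and any left in the supernatant would count as released drug. That could favour the smallest formulation. However, carryover large enough to explain a 20-point gap should also separate the early readings, and these agree at 2 h. Low time-zero values would confirm that.

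Finally, JO146 is poorly soluble, but 5 mg/mL Tween is far above its critical micelle concentration and probably ample for the tens of micrograms per millilitre I would roughly expect. Saturation would show up as the same absolute plateau concentration in all three, which you can check from the measured loads.

My likeliest reading is therefore a burst of near-surface drug, followed by diffusion from accessible regions, with roughly 30%, 40% and 50% retained in the polymer until it erodes further. Smaller particles release more because more of their load lies near a surface. Next I would extract the 96 h pellets to confirm that remainder, move parallel pellets into fresh medium to test for a partition limit, and incubate free JO146 alongside to quantify any slow loss. I would take the 90 nm formulation forward for the greatest delivery within a day, provided its loading and size after freeze-drying are acceptable.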